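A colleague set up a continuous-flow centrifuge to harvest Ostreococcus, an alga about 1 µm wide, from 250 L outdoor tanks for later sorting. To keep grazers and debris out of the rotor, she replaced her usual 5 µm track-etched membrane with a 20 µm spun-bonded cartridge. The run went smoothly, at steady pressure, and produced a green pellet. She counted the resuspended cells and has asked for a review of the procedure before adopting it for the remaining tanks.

Measure what fraction of the tank's cells reaches the pellet, and include a 35 µm pleated polypropylene cartridge in the comparison. The present cartridge could be removing something like four cells in ten. Its rating describes the large particles it stops, while its fibres also catch tiny ones, with no necessary rise in pressure. A green pellet cannot reveal that loss, and a pleated filter of the same grade is unlikely to cure it.

She should pass diluted culture through prefilter and centrifuge at the normal feed rate, making replicate runs with both cartridges and the old membrane. From cytometer counts, recovery is (resuspended concentration × resuspended volume) / (feed concentration × feed volume). The rotor loses cells too, so each cartridge's recovery should be divided by the membrane's. A value close to one is acceptable. If neither achieves it, she should try something coarser.

Support for 35 µm is slim and comes from a different organism, so the choice needs confirming on a full tank, debris included. The sorter can then remove the additional plankton that a coarser filter admits.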